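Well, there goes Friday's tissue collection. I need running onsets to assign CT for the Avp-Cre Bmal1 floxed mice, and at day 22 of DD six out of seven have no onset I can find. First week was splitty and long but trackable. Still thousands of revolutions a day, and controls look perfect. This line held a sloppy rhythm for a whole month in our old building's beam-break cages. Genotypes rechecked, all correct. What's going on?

Most likely this is how the phenotype runs its course on wheels. Deleting Bmal1 in AVP neurons weakens coupling within the SCN. These mice usually keep a sloppy home-cage rhythm, but their running can go from long and split to arrhythmic after roughly 10 to 20 days of DD. Your first week, high counts and clean controls fit that well, and it doesn't prove the SCN has stopped.

So the old beam-break result can also be right. This difference between assays may not hold in every lab, and wheels may not themselves cause it, so check it in your mice. A sloppy rhythm also need not have had usable onsets. Less likely, dim light in the new room is disturbing fragile mutants while sparing controls. Sit inside until dark adapted and cover any leaks or indicator LEDs.

Today, run periodograms over about 20 to 30 hours on days 1 to 10 and 13 to 22 separately, controls included, and replot each actogram at its own period. Gradually widening activity and a fading peak support the phenotype, whereas collapse on the same date in all six points to a room event. Analyze the old files identically. If you can, add infrared sensors for a week, since a surviving motion rhythm would suggest the loss is specific to running. Compare free and locked wheels under those sensors next time, to separate running from time in darkness.

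I wouldn't collect on Friday as CT samples, or extrapolate from week one, since a half-hour error in period becomes more than seven hours. Put both genotypes back in LD for about two weeks, confirm stable activity patterns, then release them and collect on the second day of DD, before the rhythm disperses. Use the first day's activity to check phase, because LD onsets can reflect masking. Delaying that second-day collection by a few days would give you individual onsets to fit, still within your trackable week.

If you specifically need long-term DD tissue, keep Friday, but treat the mutants as phase unknown.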